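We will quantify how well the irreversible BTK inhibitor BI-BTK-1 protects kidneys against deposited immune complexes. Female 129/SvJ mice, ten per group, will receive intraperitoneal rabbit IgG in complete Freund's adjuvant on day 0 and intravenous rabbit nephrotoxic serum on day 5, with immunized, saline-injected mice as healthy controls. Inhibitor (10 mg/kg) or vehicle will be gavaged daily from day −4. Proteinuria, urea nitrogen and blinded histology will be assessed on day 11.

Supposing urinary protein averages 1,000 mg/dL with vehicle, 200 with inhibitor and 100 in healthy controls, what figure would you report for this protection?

Let's follow a B cell that recognizes rabbit IgG. By day 0 it has already had four days of inhibitor, and its BTK is covalently disabled, with each dose catching newly made enzyme. When antigen arrives, its receptor signals poorly, so we expect less expansion and less mouse anti-rabbit antibody.

On day 5, rabbit antibody binds the glomeruli in both nephritic groups. Vehicle mice then pile their own antibody onto it, which drives much of the injury in this accelerated model. Treated mice probably deposit considerably less. Could adjuvant override the blockade? Partly, perhaps, but we are inhibiting throughout priming, so we can't assume the effect is small. BTK inhibition also dampens myeloid Fc receptor signaling, which could give real protection, but our endpoints cannot separate the two.

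We can calculate (1,000 − 200)/(1,000 − 100), or about 89% less excess proteinuria, but that describes prophylaxis against the whole disease. We have no valid figure for protection against deposited complexes, and 89% probably overstates it. To get one, we should start dosing after priming and serum injection, confirm comparable anti-rabbit titers and glomerular mouse and rabbit IgG, and normalize urinary protein to creatinine.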